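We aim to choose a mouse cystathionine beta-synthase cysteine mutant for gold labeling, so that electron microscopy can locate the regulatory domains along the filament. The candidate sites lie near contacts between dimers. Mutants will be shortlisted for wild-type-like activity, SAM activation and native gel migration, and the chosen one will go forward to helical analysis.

Shortlisted mutants will be imaged before labeling. Human P422L can meet these criteria yet lack filaments on ligand-free grids, which suggests weakened contacts between dimers.

We will take several cryo-EM micrographs of each candidate beside wild type, matching buffer, concentration and collection conditions, with and without SAM, and noting precipitation. Where only wild type polymerizes, we will initially replace tracing with dimer-sized blob picking, using boxes 1.5–2 times the longest axis, a larger pick for pairs and no helical symmetry. Gold labeling will proceed with a mutant whose own micrographs show filaments.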